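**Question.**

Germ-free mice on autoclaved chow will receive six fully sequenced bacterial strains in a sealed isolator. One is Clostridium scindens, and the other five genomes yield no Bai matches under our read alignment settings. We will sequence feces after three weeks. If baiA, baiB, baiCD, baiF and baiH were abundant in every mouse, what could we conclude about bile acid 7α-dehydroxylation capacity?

**Model answer.** The inference runs from a few identifying features to their presumed owner, and overcounts whenever another population has those features too. That is probably what happens in short bowel stool, where these same five genes can be detected with barely any secondary bile acids, and baiE is the better guide.

Such an error requires a second source of matching reads. Here every member of the community is known, and only C. scindens gives matches under the settings used. The reads therefore identify that strain, which carries the complete pathway, and their abundance after three weeks cannot be leftover inoculum.

We can accept the five genes at face value, and conclude that C. scindens has colonised every mouse and given its community the genetic capacity for 7α-dehydroxylation.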